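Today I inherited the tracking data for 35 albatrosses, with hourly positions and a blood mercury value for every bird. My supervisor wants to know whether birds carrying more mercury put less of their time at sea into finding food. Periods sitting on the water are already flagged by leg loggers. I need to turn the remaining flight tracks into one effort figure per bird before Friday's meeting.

Most people would start with a pooled hidden Markov model separating search from transit. But wide searching loops could land in transit, more for some birds than others, making a difference in search scale look like reduced effort.

I'll also fit a pooled version with focused search, broad search and transit, then map both. The extra state stays only if it captures coherent winding stretches and leaves transit quick and direct. I'll total both search states per bird and see whether any mercury association survives. Neither model proves that a bird fed.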